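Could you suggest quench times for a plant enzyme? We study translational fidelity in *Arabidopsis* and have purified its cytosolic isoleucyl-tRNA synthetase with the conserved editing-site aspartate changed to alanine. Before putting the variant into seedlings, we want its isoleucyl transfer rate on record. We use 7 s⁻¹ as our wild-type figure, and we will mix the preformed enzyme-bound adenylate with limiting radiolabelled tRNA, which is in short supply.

Replacing that aspartate can slow synthesis as well as disable editing, despite its distance from the synthetic site. Transfer is spared in *E. coli*, but orthologues differ, so wild-type timings could miss your plateau. Slower transfer is established for just one orthologue, so allow for anything from 7 down to 1.4 s⁻¹ and check yours.

Quench one reaction at 0.3 s and another at 4 s. Subtract background and divide the first signal by the second to obtain f. Calculate k = −ln(1 − f)/(0.3 s), then spend your remaining tRNA on five doubling times, starting at a quarter of 0.693/k.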